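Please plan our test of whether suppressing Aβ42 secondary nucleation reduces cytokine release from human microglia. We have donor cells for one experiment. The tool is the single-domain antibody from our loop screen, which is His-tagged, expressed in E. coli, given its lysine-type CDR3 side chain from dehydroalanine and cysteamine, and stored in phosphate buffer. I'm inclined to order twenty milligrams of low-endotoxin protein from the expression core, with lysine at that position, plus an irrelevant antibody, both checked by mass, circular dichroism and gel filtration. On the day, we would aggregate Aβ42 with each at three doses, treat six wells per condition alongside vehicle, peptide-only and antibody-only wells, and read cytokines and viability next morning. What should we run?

The protein I would order is not quite the one we screened. Cysteamine addition to dehydroalanine gives thialysine, with sulfur replacing a methylene, a somewhat less basic amine and potentially both backbone configurations. Ordinary lysine will probably substitute well, but this is a binding loop, and mass, circular dichroism and gel filtration cannot show that inhibition survives. An inactive batch would spend our only cells on a meaningless negative. Endotoxin and nonspecific protein effects worry me less, given the preparation, irrelevant antibody and antibody-only wells.

Timing could mislead me even with an active batch. Each tube has a fixed supply of monomer, and secondary nucleation needs both monomer and fibril surface, so oligomer production peaks partway through and fades as monomer runs out. An inhibitor delays that process. If I collect late, the control may be mostly spent fibrils while the inhibited sample is still producing oligomers, making the antibody look useless or harmful. If I collect very early, there may be little to suppress. Too little antibody would likewise be outrun by the growing fibril surface. I cannot predict that window from what we have, and I think it is the larger risk.

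I will order the lysine version and the control, but leave the donor cells untouched until both have been through a thioflavin T time course, unseeded and lightly seeded, at our three doses with the intended peptide lot, concentration and buffer. I need a dose-dependent delay that persists with light seeding and is absent with the irrelevant antibody; otherwise I will return to the chemically modified protein, prepared with low endotoxin. From those curves I will fix one collection time, near the control's half-completion while the higher doses remain in lag. Dye-free reactions collected at that time will go straight onto the microglia, with six wells per condition and the planned controls and readouts.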